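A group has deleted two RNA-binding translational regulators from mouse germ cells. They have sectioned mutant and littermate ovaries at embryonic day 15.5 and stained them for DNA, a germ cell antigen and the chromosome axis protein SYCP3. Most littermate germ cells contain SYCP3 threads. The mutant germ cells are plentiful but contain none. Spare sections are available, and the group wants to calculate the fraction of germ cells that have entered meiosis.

A cell stains for a stage marker only when three things are true: it has reached the stage, it has accumulated the protein, and the antibody has detected that protein. Ignoring background, this gives:

Stained fraction = E × P × D

Here E is the fraction that entered meiosis, P is the fraction of those containing the marker, and D is the chance of detecting it when present.

Equating the stained fraction with E assumes that P and D are near one. Littermate staining and the germ cell antigen support D, by showing that the antibody works and the tissue is accessible. Neither measures P in the mutant, and removing RNA regulators can change which proteins accumulate. If P is zero, universal entry and a complete block give the same count.

The solution is to add readouts that do not depend on that protein.

1. Stain spare mutant and littermate sections together, keeping the germ cell antigen.
2. Look for departure from the earlier state, such as loss of OCT4.
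3. Examine the DNA for meiotic prophase morphology.
4. Stain for an independent meiotic event, such as formation of DMC1 foci. This marker could also be affected, so judge the readouts together.
5. Score entry when these three agree, even without SYCP3. Score no entry when the earlier state persists and meiotic morphology and markers are absent. Test another marker where they conflict.
6. Divide positive germ cells by germ cells examined, and report the markers used and any unresolved cells.

This problem occurs in C. elegans gld-1 gls-1 mutants. The axis protein HIM-3 is undetectable, yet phospho-SUN-1, reduced nucleoplasmic REC-8 and crescent-shaped nuclei show entry. That evidence is limited to one allele combination and the mechanism is unknown, so in these ovaries it is a possibility to test. A positive score would establish entry without showing normal axes or completed meiosis.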